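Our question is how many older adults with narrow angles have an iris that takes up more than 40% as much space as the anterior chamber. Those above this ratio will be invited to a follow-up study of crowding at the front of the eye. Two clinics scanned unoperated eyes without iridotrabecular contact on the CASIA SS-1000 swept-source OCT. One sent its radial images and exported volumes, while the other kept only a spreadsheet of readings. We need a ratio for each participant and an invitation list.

Most analysts would divide the exported iris volume by the exported chamber volume and apply the cutoff. That would leave eligible people off the list. Automatic outlines routinely miss the pigment-shadowed iris root and the pupil margin, losing roughly 7-10% of the iris while enlarging the chamber by about 1%. Both errors lower the ratio, and neither clear images nor repeat scans remove them.

Where images exist, we will proceed as follows.

1. On every slice, extend the iris root to the ciliary body junction. This is the most important edit, because the omission is common and lies far from the axis.
2. Extend the iris to the pupil margin and the outer border of its posterior pigment epithelium.
3. Bring the angle recess, often placed back on the ciliary body, to the true apex, and fix the anterior lens boundary.
4. Have another reader verify the outlines.
5. Recalculate both volumes as V ≈ (π/N) Σ(A × r). The sum covers the 2N halves of N evenly spaced full-width slices, A is the outlined area, and r is the distance from its centroid to the scan axis.
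6. Reexamine any eye whose iris became smaller or whose chamber moved by more than a few percent, then form the ratio.

For the spreadsheet, we will add 3.5 µL to each iris and subtract 1% from each chamber, labeling the results as estimates. Readings of 32 and 85 µL, for example, would become 35.5 and about 84.2 µL, lifting the ratio from 0.38 to 0.42 and changing the decision. Because eyes differ, we will repeat the classification with iris additions from 0 to 8 µL and flag everyone whose eligibility changes.

These offsets rest on limited evidence from one software version. Before using them, we will confirm that the clinics ran comparable software and check the corrected-minus-automatic differences at the first clinic, substituting that local offset if it disagrees.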